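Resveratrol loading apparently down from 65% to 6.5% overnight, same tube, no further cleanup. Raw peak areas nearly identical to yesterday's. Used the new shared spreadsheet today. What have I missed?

Almost certainly there's a factor of ten in the new spreadsheet, and your sample is fine. With the same dilution and injection volume, unchanged peak areas mean an unchanged resveratrol concentration. The quickest test is to put yesterday's areas into today's sheet. If they now give 6.5%, the difference is in the calculation.

Check the dilution factor first, since a tenfold dilution into solvent may have been left at a default of 1. Next, look at the amounts and volumes, as a shared sheet may still hold someone else's drug input, or assume 100 µL where you have 1 mL. Then check that the calibration slope is yours, has the right units and decimal place, and is the cell the formula actually uses.

The other good candidate is the definition of loading. Encapsulation efficiency is drug retained divided by drug added, whereas drug loading is drug retained divided by lipid or total particle mass. If you started with 1 mg resveratrol per 10 mg lipid and retained 0.65 mg, that's 65% efficiency and 6.5% loading relative to lipid, so both numbers would be right. If your recipe is 1:10 by weight, look here first.

Should yesterday's areas still give 65% in the new sheet, check today's entries for a dropped digit, then compare the standards from the two runs. A wrongly diluted or labelled standard changes the answer without changing your sample peaks.

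Before reporting either figure, work one sample through by hand, because the old calculation could be the wrong one. Convert area to concentration, multiply by the dilution factor and total sample volume, and divide by the drug added. There's no need to remake the batch. Once it's settled, label the units, lock the formula cells and tell anyone else who has used the sheet.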